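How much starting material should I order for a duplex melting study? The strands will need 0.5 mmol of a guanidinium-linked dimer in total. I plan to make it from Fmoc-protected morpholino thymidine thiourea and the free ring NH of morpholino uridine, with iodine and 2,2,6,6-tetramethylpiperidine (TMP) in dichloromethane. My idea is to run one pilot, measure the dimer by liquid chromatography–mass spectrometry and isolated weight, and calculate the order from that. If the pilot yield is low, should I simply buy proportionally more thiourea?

Change the base before you calculate, or you will be buying thiourea to make side products. In the coupling you describe, TMP competes for activated thiourea through its NH. The resulting adducts are the major side products, so a TMP pilot understates the yield you can get.

Use a large excess of N-ethylmorpholine (NEM). It has no NH, gives more guanidine and leaves Fmoc in place. The best loading still needs pinning down, so run pilots with 5, 10 and 20 equivalents.

For each, start with 0.11 mmol of morpholino uridine in 2–4 mL of dry dichloromethane. Add 0.12 mmol of iodine, the NEM, and lastly 0.10 mmol of thiourea. Stir at room temperature, sampling at 15, 30 and 60 minutes, until product stops rising against an internal standard. Take the loading at which the yield levels off. Evaporate that reaction, extract with ethyl acetate, wash with aqueous thiosulfate, purify and weigh.

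The thiourea required is 0.5 mmol divided by the fractional isolated yield. Order that amount, based on the NEM pilot, plus a margin for handling losses.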